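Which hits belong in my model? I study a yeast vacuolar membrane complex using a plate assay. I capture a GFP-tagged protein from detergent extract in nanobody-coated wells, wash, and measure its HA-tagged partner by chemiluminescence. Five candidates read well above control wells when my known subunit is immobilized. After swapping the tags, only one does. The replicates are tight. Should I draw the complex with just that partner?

**Best answer:** Keep all five in play. Wells, like beads, need an accessible tag and an assembly that survives washing. Real subunits can score in just one orientation, so your negative swaps cannot exclude them.

Let native PAGE lead. Solubilize crude membranes gently, find conditions giving a sharp band for the known subunit, and blot for GFP and HA. Load untagged yeast alongside, since anti-HA can light up a large background band that resembles a complex.

Draw in each candidate that repeatedly migrates with the known subunit and shows specific capture in either orientation. Matching migration without capture would be provisional.

If one is missing from the band, run a series with progressively less detergent. A subunit can be stripped off while the remainder still looks sharp. Do this before moving its tag, dropping it or labeling it merely associated.

Results differ between labs, so test doubtful assignments by depleting a known subunit and examining native and denaturing blots. Tightly bound clients can still pass, and the approach requires a complex that survives the gel.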